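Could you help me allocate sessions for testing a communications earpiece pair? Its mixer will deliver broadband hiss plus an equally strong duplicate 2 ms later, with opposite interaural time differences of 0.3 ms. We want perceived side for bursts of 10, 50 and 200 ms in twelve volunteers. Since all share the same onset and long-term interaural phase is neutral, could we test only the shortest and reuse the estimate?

Reusing it assumes that a stretch of signal contributes nothing because its cue averages to zero. That holds only if the observer weights all moments equally. If some count more, a balanced fluctuation becomes a bias, and more signal can mean more bias.

The stretch in question is your overlap. After cochlear filtering, even steady hiss swells and fades, and momentary timing tends to indicate the lead during swells and the lag during fades. Listeners probably emphasize the swells. Your shortest burst could therefore understate what the overlap does in longer ones.

With time differences of 0.25 ms, the overlap favors the lead, and its contribution grows with duration. Level differences at a 2 ms delay alternate across frequency and don't overturn this, whereas they all favor the lag when delay and time difference are equal. I suspect your 0.3 ms setting behaves similarly, but pilot it.

Book all three durations for each volunteer, each with duplicated hiss and with two independent hisses, making six conditions. At each duration, subtract the independent-noise responses from the duplicate responses. If the pattern carries over, the remainder should point increasingly toward the lead as bursts lengthen.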